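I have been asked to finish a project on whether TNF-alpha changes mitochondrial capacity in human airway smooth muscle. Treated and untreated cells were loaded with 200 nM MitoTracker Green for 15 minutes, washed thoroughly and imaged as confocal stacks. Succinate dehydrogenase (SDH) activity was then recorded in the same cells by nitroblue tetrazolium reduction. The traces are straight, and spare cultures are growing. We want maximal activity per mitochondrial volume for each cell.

The natural first move is to divide each existing rate by that cell's volume density. That would probably understate capacity, because this MitoTracker loading can lower SDH activity despite washing and an artificial electron carrier. An inhibited enzyme can still give straight traces. No general correction exists, so I will assay unlabelled sister cultures to size the bias.

For paired values, I will give fresh cells CellLight Mitochondria-GFP for 24 hours at 37 °C, wash, and withdraw serum for 48 hours. This matrix label has no detectable effect on activity, though the evidence is thin, so I will check against unlabelled controls using 20–30 cells per group.

Deconvolved, thresholded 0.5 µm slices will give mitochondrial volume over cell volume. I will then record optical density (OD) at 570 nm every 15 seconds, excluding the nucleus, fit roughly eight linear minutes and subtract the succinate-free slope. The rate is (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm), which I divide by volume density. GFP gives higher densities than MitoTracker Red, so I won't pool volumes across labels.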